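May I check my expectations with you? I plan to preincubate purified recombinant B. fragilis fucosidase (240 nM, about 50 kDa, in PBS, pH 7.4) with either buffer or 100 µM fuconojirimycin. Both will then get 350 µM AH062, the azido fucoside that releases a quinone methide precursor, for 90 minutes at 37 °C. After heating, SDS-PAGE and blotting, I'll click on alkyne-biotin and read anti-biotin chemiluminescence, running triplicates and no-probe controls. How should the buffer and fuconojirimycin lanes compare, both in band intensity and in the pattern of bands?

Let's follow the label. The enzyme cleaves AH062, the released fragment becomes a quinone methide, and that attaches to nearby nucleophiles or is lost to water. Signal therefore depends on turnover.

Could the probe outcompete a reversible inhibitor over 90 minutes? We have 3.5 times more probe than fuconojirimycin, but this iminosugar typically inhibits fucosidases at low micromolar concentrations or below, while aryl fucosides bind much more weakly. With a rough Ki of 1 µM or less, we would retain only a few percent of the activity at most. That could leave a faint band, but is unlikely to erase the contrast.

Could the quinone methide diffuse away and label other things? It can, so we shouldn't assume that the label sits in the active site. However, with purified enzyme in PBS, the main protein available is more fucosidase. Each adduct adds little mass, so even several will barely shift the band, and blocking cleavage suppresses this labelling too.

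We should see one dominant band near 50 kDa in the buffer lanes, and a much weaker or absent band at the same position with fuconojirimycin. The inhibitor should produce no new bands, any faintly labelled contaminants should fade alongside the enzyme, and the no-probe lanes should be essentially blank.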